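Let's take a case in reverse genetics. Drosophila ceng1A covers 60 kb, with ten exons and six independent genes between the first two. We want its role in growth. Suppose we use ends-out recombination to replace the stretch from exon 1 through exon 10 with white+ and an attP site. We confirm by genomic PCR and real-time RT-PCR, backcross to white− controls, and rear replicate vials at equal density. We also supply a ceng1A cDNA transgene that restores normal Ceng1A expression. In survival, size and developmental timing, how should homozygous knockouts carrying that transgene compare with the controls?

The expectation of full rescue depends on the transgene replacing everything that the deletion removes. Replacing exons 1 through 10 removes roughly 60 kb, including every intron. A cDNA supplies only a few kilobases of spliced ceng1A sequence. Because six independent genes lie between exons 1 and 2, homozygotes lose seven genes and regain just one.

The planned checks would not flag this. Genomic PCR would confirm the intended replacement, and RT-PCR would confirm loss and restoration of ceng1A. Backcrossing removes unrelated background variants, but cannot restore genes lying inside the selected deletion. Equal rearing density controls only the environment.

The white+ marker or new junction could also alter flanking genes, but that possible, probably partial effect is secondary to the certain loss of six. As a rough guide, a quarter to a third of fly genes are essential. If these six were typical and independent, the chance that at least one is essential would be about 80 to 90%. Small nested genes are often specialized or redundant, so the true chance may be considerably lower, but it is far from negligible. Slower development or reduced size would require less than lethality.

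The transgene-carrying knockouts therefore cannot be assumed to match controls. They remain null for six genes, and any resulting lethality, size change or delay will persist despite normal Ceng1A expression. A persistent defect is a substantial possibility, although its nature and size cannot be predicted without knowing those genes or testing the flies. Only phenotypes reversed by the cDNA could be assigned to ceng1A, and even those would be measured in a deficient background. The better design is to remove only shared downstream coding exons, such as exons 5 to 10 if they contain the essential domains, confirm that the six nested genes remain normally expressed, and repeat the rescue with that allele.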